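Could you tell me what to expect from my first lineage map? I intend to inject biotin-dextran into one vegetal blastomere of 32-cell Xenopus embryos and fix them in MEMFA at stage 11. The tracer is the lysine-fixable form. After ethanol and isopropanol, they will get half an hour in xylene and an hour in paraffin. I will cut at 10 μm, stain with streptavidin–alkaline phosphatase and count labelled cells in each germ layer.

Most people would worry about the tracer washing out, but yours carries lysines that the fixative anchors in place. I would look instead at the brief solvent change, which has to reach through a tightly packed material. Exchange in such materials can lag far behind what their dimensions suggest, and whatever comes next may fail wherever the old liquid remains.

In a gastrula the tightest packing is in the vegetal yolk. It probably retains alcohol after a short clearing, so that wax enters poorly, though this mechanism hasn't been tested. That is also where many descendants of your injected cell will lie. I would expect a real risk of torn or missing centres, with better preservation of the ectoderm. You would then undercount labelled endoderm and overstate the share in the other layers.

Crumbling may tempt you to cut the xylene further, since the textbooks blame it for brittleness. Practical experience with early Xenopus points the other way: they are reported to cut better after a whole night in it, though by how much isn't known. Leave the fixed embryos in 70% ethanol for 24 hours, then give them one hour each in absolute ethanol and absolute isopropanol. Clear in pure xylene for 12–16 hours, and keep the wax to one hour at 65°C. Biotin-dextran remains detectable after this treatment. Section some uninjected siblings first, and go on to the labelled embryos once the yolk is staying in the sections.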